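A control that does some of what the treatment does will make the treatment look weak.

In gene-silencing screens, researchers check that a promising RNA hasn't merely dimmed their reporter gene by comparing it with a supposedly neutral RNA. But that control can dim the reporter too, possibly by accidentally matching a host gene. An equally disruptive candidate then looks harmless.

In rat spinal surgery, controls receive a collagen sponge without the drug. Yet the sponge itself draws immune cells into nearby nerves. With no surgery-only group, the operation takes the blame, and the implant's effect is understated. In both cases, the supposed zero contains part of the effect.

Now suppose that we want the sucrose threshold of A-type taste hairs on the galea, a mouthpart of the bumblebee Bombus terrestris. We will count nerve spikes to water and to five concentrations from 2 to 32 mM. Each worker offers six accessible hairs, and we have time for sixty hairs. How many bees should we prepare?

Ten seems enough, but water, like the control RNA and the sponge, provokes the very thing being counted. Hairs 4–6, numbered from the tip, fire more to it than hairs 1–3. Unlike the sponge, this background isn't present throughout: nonstimulating sugars shut it down above roughly 10 mM, and sucrose probably does too. Subtracting water then removes spikes that are no longer there, which can inflate the threshold however many bees we use.

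Prepare twenty bees, and record hairs 1–3 in each. Analysis won't redeem the other three, because their water spikes can't be sorted from the main sugar neuron's, and a fixed adjustment for position can't follow a changing background. Schedule a short pilot with water on all six positions, and settle the choice before seeing any sucrose responses.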